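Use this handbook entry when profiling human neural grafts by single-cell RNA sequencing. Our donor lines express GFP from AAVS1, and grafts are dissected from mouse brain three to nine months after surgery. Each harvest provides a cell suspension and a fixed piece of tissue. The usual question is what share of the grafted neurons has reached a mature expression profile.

Most people would first sort the green cells and sequence those. However, neurons can stop expressing GFP as they differentiate, even from this locus, so the gate may discard mature cells. How often this happens is poorly established, so check each line.

1. Measure GFP before transplantation, to distinguish later loss from incomplete labeling.

2. In fixed tissue, select cells by human nuclear antigen and NeuN or DCX before viewing native GFP. Dimmer mature cells warn of bias. Avoid GFP antibodies, which reveal cells the sorter would miss.

3. Above all, sequence viable cells from outside the GFP gate too, and identify human cells by their reads. This makes identity independent of the reporter.

4. Calculate the mature share as fv + (1 − f)u. Here f is the fraction of human neurons inside the gate, scaled to the original sort counts, and v and u are the mature shares inside and outside. Weighting matters because the pools are sampled unequally.

5. If only green cells were sequenced, restrict your claim to them, because the discarded neurons could be either mature or immature.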